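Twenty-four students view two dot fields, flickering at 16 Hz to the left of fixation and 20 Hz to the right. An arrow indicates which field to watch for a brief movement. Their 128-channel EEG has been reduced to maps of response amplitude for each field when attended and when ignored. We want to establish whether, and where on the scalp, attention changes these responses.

Let U be the ignored map, which peaks contralaterally. Write the attended map as gU + S, with gain g and shape change S. Their difference is (g − 1)U + S. Pooled peaks mostly follow U, so selecting them can miss an ipsilateral S.

Because S is unknown, test everywhere. Sum neighbouring, like-signed paired t-values reaching p < .05 into clusters. Under the null hypothesis, each student's difference map is equally likely with its sign reversed. Therefore, flip whole maps randomly 1,000 times and judge observed absolute sums against the permutation maxima, correcting for both fields.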